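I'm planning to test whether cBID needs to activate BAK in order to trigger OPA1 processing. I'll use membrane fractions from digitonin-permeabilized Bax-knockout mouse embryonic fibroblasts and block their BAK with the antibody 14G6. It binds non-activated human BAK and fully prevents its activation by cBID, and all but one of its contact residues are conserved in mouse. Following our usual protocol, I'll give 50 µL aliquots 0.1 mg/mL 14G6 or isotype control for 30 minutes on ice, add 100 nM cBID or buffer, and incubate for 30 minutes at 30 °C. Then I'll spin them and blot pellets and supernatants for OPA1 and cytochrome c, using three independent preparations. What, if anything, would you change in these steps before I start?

With BAX absent, cBID should permeabilize these mitochondria through BAK, so blocking BAK is a sensible test. However, the antibody's known activity is against human BAK, and these fibroblasts contain the mouse protein.

The handling looks sound. The antibody is at roughly 670 nM, which should comfortably exceed BAK, and preincubation gives it a head start. BAK is exposed on the outer membrane, so access is no obstacle. The isotype control covers added immunoglobulin, while the buffer samples reveal OPA1 cleavage caused simply by incubating membranes. Blotting both fractions prevents released OPA1 from being mistaken for degraded protein.

The one differing contact residue is harder to dismiss. Binding energy is unevenly spread across an epitope, and a single substitution can remove a central interaction or introduce a clash. Near identity therefore does not establish cross-reactivity. Even partial binding may be inadequate, since a small activated pool of BAK can activate more, and extra antibody would not reliably compensate.

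If 14G6 misses mouse BAK, OPA1 processing would continue in both antibody groups and resemble BAK independence. The cytochrome c blot would expose the failed block, which protects against a wrong conclusion, but three preparations would then leave the question unanswered. Nothing in the stated aim requires mouse BAK, so it makes more sense to supply the target that the antibody is known to inhibit. Endogenous mouse BAK must be absent too, or it could bypass the block.

I would prepare the membranes from Bax/Bak double-knockout fibroblasts stably expressing human BAK at a modest level, and keep the remaining steps. In the first preparation, confirm that cBID releases cytochrome c with the isotype control and that 14G6 holds release at the buffer baseline before interpreting OPA1. I cannot be sure that the mouse substitution abolishes binding, but I am fairly confident that changing the cells gives an interpretable experiment and removes its main unsupported assumption.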